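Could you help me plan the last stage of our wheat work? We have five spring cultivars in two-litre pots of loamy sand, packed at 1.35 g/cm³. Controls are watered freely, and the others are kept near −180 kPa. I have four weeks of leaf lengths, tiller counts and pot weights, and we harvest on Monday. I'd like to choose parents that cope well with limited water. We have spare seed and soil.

Hold off choosing parents, because your screen may be selecting for tolerance of hard soil. Despite its loose packing, that loamy sand can approach 1 MPa resistance at your target, and 0.75 MPa stunts even fully watered wheat.

1. Before harvest, measure resistance in both treatments with a 2 mm, 30° cone. Calibrate resistance and matric potential against water content in spare soil, so your weights track both stresses.
2. At harvest, measure root diameters. Provided nitrate supply was equal, thickening of around 10–20% in dry pots suggests impedance.
3. Most importantly, resow all five in sand columns standing in nutrient solution, with the water table 30 cm below the surface. Load half with 17 kg on a 14 cm disc and give the rest foam dummies, for roughly 0.75 versus 0.2 MPa.
4. Compare stressed-to-control leaf length ratios between systems, since absolute growth can differ greatly. Matching responses and rankings point to hardening.

Support for this comparison is indirect and limited to young wheat's leaf length, so check tillering and yield separately. Meanwhile, label your ranking "response to moderate soil drying".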